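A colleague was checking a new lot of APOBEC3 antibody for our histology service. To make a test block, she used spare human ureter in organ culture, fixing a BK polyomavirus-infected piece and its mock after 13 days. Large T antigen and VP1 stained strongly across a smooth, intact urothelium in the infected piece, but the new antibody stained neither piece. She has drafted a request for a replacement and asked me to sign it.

Rejecting this lot would blame the antibody for a block that probably contains almost no detectable APOBEC3. Ureter can express viral proteins widely at two weeks, but APOBEC3 accompanies the later extrusion of infected cells, and this surface is still undisturbed. Make another block at about day 21. As that timing is approximate, check for dissolving nuclei and departing VP1-positive cells, then inspect their virus-negative neighbours, where most staining should lie. Run a trusted lot on adjacent sections, and request a replacement if only the trusted lot stains.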